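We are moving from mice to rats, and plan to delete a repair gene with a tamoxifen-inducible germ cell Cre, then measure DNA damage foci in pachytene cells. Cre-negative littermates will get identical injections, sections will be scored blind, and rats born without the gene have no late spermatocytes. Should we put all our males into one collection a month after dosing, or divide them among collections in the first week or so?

Most people would worry about tamoxifen's own effects on the testis, but your injected littermates control for those.

I am more concerned about the month during which nobody looks. Living systems keep adjusting after a disturbance, and can cover its traces. When cells are stimulated while protein synthesis is blocked, some transcripts lag at first and then catch up, probably through stress signalling and lost feedback. A late sample wrongly says that the block made no difference to them.

Your rats could hide the effect by another route, since their spermatocytes seem to need this gene. If the deficient cells are eliminated, you will count foci in cells that escaped deletion and underestimate the damage.

Divide the males. In mice, spermatocytes can lose a protein within days without dividing, then die unreplaced, so the share lacking it is highest early. I suspect the same in rats, but their meiosis is slower and the timing needs testing. Sample every two days from the last injection through day 8, scoring pachytene cells per tubule and the fraction without protein. If both fall together, that points to selection. Extend the series if counts hold while depletion improves. Score foci on the first day when most cells are negative and numbers remain near control values.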